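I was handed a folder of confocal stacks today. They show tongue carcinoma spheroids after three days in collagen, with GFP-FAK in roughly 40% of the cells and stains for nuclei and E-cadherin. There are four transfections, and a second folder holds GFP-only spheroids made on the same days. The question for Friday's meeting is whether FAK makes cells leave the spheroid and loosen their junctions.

My first decision is what counts as untreated. The dark cells are tempting, but they have spent three days touching FAK-expressing cells and sharing their medium. If they are the main ones leaving, comparing green with dark would make FAK look protective even while it increased escape. My baseline therefore has to be the second folder, once I have checked that spheroid size and transfection efficiency match.

I will label every cell green or dark, and interior, edge or detached. For each transfection, I will divide detached cells by counted cells and subtract the corresponding GFP-only fraction. I need that difference for all cells, for green cells and for dark cells. The all-cell result goes on the first slide.

Junctional E-cadherin gets the same three comparisons, edge against edge and interior against interior, provided the imaging settings were identical. I must not scale it to adjacent dark cells.

Dark cells could also have lost the plasmid. Until we mix in labeled, never-transfected cells and score those, I can only call a change in them consistent with a neighbor effect.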